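**Counting bacteria from drain biofilms**

Visceral fat taken from a fed rat six hours after lights-on responds to angiotensin II by turning down a fat-handling gene. Taken at lights-on, it appears unresponsive in identical culture, probably because a relay protein is scarce. Living samples generally can retain a state acquired before testing began.

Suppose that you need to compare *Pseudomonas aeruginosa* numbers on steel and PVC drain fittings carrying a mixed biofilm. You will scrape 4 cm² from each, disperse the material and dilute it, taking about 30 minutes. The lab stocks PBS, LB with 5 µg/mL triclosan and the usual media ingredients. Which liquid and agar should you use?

The unspecified step comes just before the test, where it can set the cells' condition. Your liquid is to the plate what the rat's day is to the culture dish. A poor pairing could make a well-colonized fitting look clean.

Half an hour in PBS can greatly reduce colonies of viable *P. aeruginosa* on LB-triclosan. The cause is unknown, and losses vary with strain and apparently density. Drain biofilms may behave likewise, but need checking. Unlike fat collection, the remedy here lies in choosing media.

1. Disperse in PBS and plate on Vogel–Bonner minimal agar without triclosan. If triclosan is required, use cool LB broth for every step instead.
2. Process three independent cultures of each available isolate this way. Selective counts should match plain LB counts.
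3. Check background growth using biofilm free of this species.
4. Plate several tenfold dilutions and confirm that counts fall proportionately.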